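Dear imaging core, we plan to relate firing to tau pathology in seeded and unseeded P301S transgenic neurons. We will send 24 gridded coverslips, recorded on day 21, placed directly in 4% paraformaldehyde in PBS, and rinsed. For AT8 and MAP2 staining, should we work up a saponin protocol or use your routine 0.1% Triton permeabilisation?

Either choice puts detergent on cells whose contents you want to measure, and loosely held molecules can wash out and appear never to have existed. Extracting unfixed neurons can hide diffuse, seed-induced phospho-tau in this way, so that affected neighbours get counted as healthy.

That loss requires tau to be free to leave. Yours will already be cross-linked when it meets detergent, so a gentler protocol has nothing to solve.

Labs report mixed results on whether unextracted AT8 tracks seeding, which you can check on the unseeded coverslips already included. If it does, score early pathology separately. If both sets are bright, score only inclusions, using MC1 or pFTAA. Those unseeded cells also provide the reference for the neighbours' firing. Send everything as planned, and we will use routine Triton.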